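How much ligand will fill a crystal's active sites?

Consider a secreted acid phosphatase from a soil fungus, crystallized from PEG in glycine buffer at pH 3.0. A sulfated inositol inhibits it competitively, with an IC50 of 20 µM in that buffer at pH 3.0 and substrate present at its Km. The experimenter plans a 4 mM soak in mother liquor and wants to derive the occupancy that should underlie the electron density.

The assay and the crystals share pH 3.0. Charged analogues can lose a hundredfold in potency when those values differ by a few units, but here the measured affinity applies directly.

Substrate competition gives IC50 = Ki(1 + [S]/Km), so Ki is 10 µM. Density reflects the fraction of sites filled, [EL]/([E] + [EL]). Substituting Ki = [E][L]/[EL] turns this into [L]/([L] + Ki), or 4000/4010. Packing may reduce that figure, but no pH change is called for. Soak as planned, include 4 mM inhibitor during cryoprotection and inspect the omit map.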